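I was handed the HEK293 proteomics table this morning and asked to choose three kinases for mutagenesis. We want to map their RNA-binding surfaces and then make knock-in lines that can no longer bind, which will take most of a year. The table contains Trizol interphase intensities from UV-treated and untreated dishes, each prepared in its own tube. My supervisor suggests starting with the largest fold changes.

First I need to know that these kinases bind at all. UV also raises free-protein recovery at the interphase, which separate controls miss, so I could spend a year mutating passengers. I'll mix SILAC-labeled irradiated (CL) and untreated (nCL) cells equally before extraction, then rank by abundance and the bound-to-free ratio, (CL − nCL)/(2 × nCL). Next I'll immunoblot equal aliquots with and without RNase, before proteolysis. I'll order primers only for kinases whose normal-sized band strengthens with RNase. The others remain unproven until another in-cell assay tests them.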